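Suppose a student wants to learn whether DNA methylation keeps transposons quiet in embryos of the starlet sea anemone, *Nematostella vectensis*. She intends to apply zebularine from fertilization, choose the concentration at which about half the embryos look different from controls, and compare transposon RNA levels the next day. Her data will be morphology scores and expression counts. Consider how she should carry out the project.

**What would the altered embryos tell her about methylation?**

They would not tell her whether it had fallen. Zebularine, like 5-azacytidine and decitabine, is highly toxic to early *Nematostella* embryos and removes little methylation. Her rule would select a damaging dose, and any transposon response could reflect that damage.

**How should she choose a treatment?**

She should start from GSK-3484862, which at 5 µM for 25 hours from fertilization leaves about one sixth of the methylation, with normal form and survival. A small pilot should compare compounds and doses, including zebularine, against matched solvent controls. She should score development and measure global methylation in replicate batches, using shallow enzymatic methyl sequencing with methylated and unmethylated spike-ins.

**When can she connect transposon expression to demethylation?**

She needs measured loss in the main experiment too, evidence that the responding elements were methylated in controls, and independent support such as genetic disruption. Once her pilot confirms loss in healthy embryos, she should proceed with GSK-3484862 and set replication to suit that loss.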